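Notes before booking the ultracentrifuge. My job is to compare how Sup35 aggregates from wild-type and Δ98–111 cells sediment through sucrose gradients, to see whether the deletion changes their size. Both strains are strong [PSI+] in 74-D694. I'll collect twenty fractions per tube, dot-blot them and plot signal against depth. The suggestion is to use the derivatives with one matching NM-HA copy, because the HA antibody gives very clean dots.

First, I must load the main gradients with lysates from cells that contain no tracer, and detect Sup35 itself. I'll match Sup35 levels, spin both genotypes together and repeat with separate cultures.

On SDD-AGE, this deletion gives slightly larger aggregates, and matching NM-HA makes the genotypes indistinguishable even at single copy. The fragment is present while the aggregates form in the cell, so I can't count on a centrifuge to recover the difference. The masking is known from gels, and I should expect it in gradients until I've checked. Overlapping HA peaks wouldn't show that the mutant is normal.

Gradients also retain complexes that SDS would strip apart, and they may not resolve such a slight shift. I'll therefore run the untagged lysates on SDD-AGE too.

If the dots really need HA, I'll integrate full-length Sup35 of the appropriate allele, with three epitopes between M and C. That keeps the shift on gels, but I'll require it to match my untagged profiles before using it here. I'm booking the first spin for the untagged pair.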